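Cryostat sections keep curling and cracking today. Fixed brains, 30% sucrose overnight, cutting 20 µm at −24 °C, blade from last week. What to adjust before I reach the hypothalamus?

Warm the block first. For fixed, sucrose-protected brain, −24 °C is on the cold side and can cause both cracking and curling. Set it to −18 to −20 °C, allow 20 to 30 minutes to equilibrate, and put in a fresh blade while you wait. For a quick test, hold a gloved thumb on the block face for a few seconds. If the next section or two improve, cold is the problem.

If trouble continues, work through these in order:

- Persistent curling usually means the anti-roll plate needs adjusting. Make sure it is clean, cold and unchipped, with its edge parallel to and barely beyond the blade edge. Alternatively, guide the section with a chilled brush, catching it by a margin of OCT.
- Splits along the direction of travel, always in the same place, mean a nick or debris on the blade or plate. Clean both and shift the blade along.
- Cracks parallel to the blade after warming suggest vibration. Tighten the chuck and blade clamps, check that the block is firmly attached, and cut slowly and evenly at the recommended clearance angle.
- Brittle or holey tissue surrounded by intact OCT suggests poor cryoprotection or slow freezing. Overnight is often too short for a whole brain, so leave the remaining ones in 30% sucrose at 4 °C until they sink, usually two to three days for mouse. Blot them dry and freeze quickly in isopentane chilled on dry ice.

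If sections start to wrinkle or stick, you have gone too warm, so drop a degree or two. Make all adjustments on tissue you can spare, and aim for five good sections in a row before the anterior commissure crosses the midline, as the preoptic area is already present there.

If 20 µm still won't behave, cut at 30 to 40 µm and collect into PBS for free-floating staining, provided your assay allows it. Curled sections usually open out in the buffer.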